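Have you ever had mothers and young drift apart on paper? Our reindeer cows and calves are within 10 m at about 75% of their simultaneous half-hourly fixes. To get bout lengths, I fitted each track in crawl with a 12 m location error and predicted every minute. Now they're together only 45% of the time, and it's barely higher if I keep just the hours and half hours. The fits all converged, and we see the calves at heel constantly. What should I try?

My best bet is that the separate fits are pulling them apart. Collars side by side often share much of their GPS error, so their raw separation can be more accurate than either position. crawl treats the two tracks as independent and smooths each differently, and a few metres is enough to cross a 10 m cutoff. Since the loss persists at the fix times, interpolation alone can't explain it.

Take one pair and plot how far each prediction lies from its own raw fix at the same timestamp. Then work through these:

- Shifts of several metres, differing between cow and calf, point to smoothing. Refit with a 1 to 2 m error as a diagnostic, which should bring you back towards 75%. Check the 12 m too: crawl works with a per-axis standard deviation, usually supplied on the log scale, and a 12 m 95% radius corresponds to only about 5 m.
- If one animal shifts much more, compare their movement parameters and try fixing both to shared values. With matching fix times and errors, they will then be smoothed alike.
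- If predictions barely shift, check the comparison. Join by timestamp and use only times when both collars got a fix, since hours and half hours also include filled gaps.

For bout lengths, I'd go back to the raw simultaneous fixes. Half-hourly data can't tell you when a calf left or returned to the minute, and uncertainty between fixes will usually be well over 10 m. Count runs of consecutive fixes together, treat runs that end at data gaps as censored, and repeat at 20 and 30 m. If noise keeps breaking up the runs, fit a two-state hidden Markov model to the observed separation distances.

Report these as bouts at 30-minute resolution, which can hide brief separations. For anything shorter, use timed focal watches or put a few pairs on one-minute fixes.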